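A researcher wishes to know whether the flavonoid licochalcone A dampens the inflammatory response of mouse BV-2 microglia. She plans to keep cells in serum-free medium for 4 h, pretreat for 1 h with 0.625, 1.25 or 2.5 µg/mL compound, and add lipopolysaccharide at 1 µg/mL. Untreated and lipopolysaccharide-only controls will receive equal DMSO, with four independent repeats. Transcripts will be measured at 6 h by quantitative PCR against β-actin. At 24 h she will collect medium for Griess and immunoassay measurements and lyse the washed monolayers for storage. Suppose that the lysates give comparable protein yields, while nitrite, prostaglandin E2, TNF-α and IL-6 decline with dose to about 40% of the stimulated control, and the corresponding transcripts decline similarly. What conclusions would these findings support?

Let's follow the signal from cell to final number. Lipopolysaccharide triggers transcription, the messages become cytokines or the enzymes iNOS and COX-2, and the products enter the medium we collect. We want to know where a 60% fall could arise without a weaker inflammatory response.

We start with the cells, since a chalcone in serum-free medium could be toxic. The top dose is about 7 µM, and to explain the result by cell loss we would need more than half the cells to disappear. Dead cells would largely leave with the washes, yet the remaining monolayers give comparable protein. The transcripts also fall relative to β-actin at 6 h, which simply having fewer cells would not produce. Subtle stress remains possible, but it is an unlikely main explanation.

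Next we follow the products out. Cytokines could be retained inside cells, nitric oxide could be scavenged or end up as nitrate that Griess misses, and a coloured compound could disturb an absorbance reading. But these routes would have to remove similar proportions of an inorganic ion, a lipid and two proteins. None would explain the matching fall in their transcripts, measured by an independent method. Likewise, a shift in β-actin would need to be about 2.5-fold to fake the PCR result, and it would leave the medium measurements unexplained. Equal DMSO takes care of the solvent.

We can therefore conclude that licochalcone A pretreatment dose-dependently dampens the lipopolysaccharide response of BV-2 cells, cutting nitrite, prostaglandin E2, TNF-α and IL-6 by about 60% at the top dose without gross cell loss. The parallel fall in messages places at least much of the effect at or upstream of mRNA accumulation. The findings do not identify a target such as NF-κB, separate transcription from message stability, or establish an effect in primary microglia, in animals or after inflammation has begun.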